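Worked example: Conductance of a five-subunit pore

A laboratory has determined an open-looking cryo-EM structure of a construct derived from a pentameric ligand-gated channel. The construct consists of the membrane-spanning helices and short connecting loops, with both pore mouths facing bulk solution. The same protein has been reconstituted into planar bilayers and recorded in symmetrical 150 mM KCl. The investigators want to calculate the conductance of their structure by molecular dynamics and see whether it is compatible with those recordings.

Before choosing restraints, consider what ions must pass on their way to the pore. In a complete receptor, they may enter through gaps between extracellular subunits. Fixing an overly compact extracellular domain can starve the pore and suppress inward current. Such a model calls for about a microsecond of free relaxation at zero voltage before restraints are imposed.

This construct has no extracellular domain, and the recordings come from the same protein. There are no such gaps to hold shut, so the conventional calculation on the deposited coordinates is appropriate.

1. Embed the structure in a bilayer resembling the experimental one. Add 150 mM KCl and match the recording temperature.
2. Restrain the backbone to the deposited model at 5 kcal/mol/Å², leaving side chains free. This guards against collapse and distortion by the field.
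3. Equilibrate until the membrane area and water occupancy are steady. Confirm that water runs continuously through the pore.
4. Fix the box height Lz and impose a field E = V/Lz for 0, ±100 and ±250 mV.
5. Collect three or more independent 150 ns trajectories at each voltage, lengthening them where few ions cross.
6. Count complete crossings, accounting for charge and direction, and calculate I = Q/t. One elementary charge per nanosecond is about 160 pA. The current at zero voltage should vanish within sampling error.
7. Fit the positive and negative branches separately, estimating uncertainty from the replicates. Compare both conductances and their ratio with the bilayer values.

Interpret the result with the ordinary allowances for force-field error and limited sampling. An isolated transmembrane domain tends to overestimate the conductance of a full receptor, but here simulation and experiment concern the same construct, so they can be compared directly.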